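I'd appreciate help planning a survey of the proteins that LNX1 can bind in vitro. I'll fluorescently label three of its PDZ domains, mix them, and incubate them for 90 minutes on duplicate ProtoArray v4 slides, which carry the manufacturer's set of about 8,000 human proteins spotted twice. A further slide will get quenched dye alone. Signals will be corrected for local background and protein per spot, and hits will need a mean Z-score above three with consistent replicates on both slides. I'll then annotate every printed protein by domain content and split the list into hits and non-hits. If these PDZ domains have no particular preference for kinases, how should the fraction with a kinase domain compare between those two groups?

A commercial array may carry proportionally more kinases than the proteome, which could suggest false enrichment if you compared hits with all human proteins. Your hits and non-hits come from the same printed set, however, so any overrepresentation applies equally to both. If 5% of printed proteins were kinases, for example, you would expect about 5% in each group, or five among 100 hits, with a few either way by chance. Count each protein once and compare the groups with Fisher's exact test.

With no preference for kinases, the two fractions should be about equal, both matching the kinase fraction of the whole array.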